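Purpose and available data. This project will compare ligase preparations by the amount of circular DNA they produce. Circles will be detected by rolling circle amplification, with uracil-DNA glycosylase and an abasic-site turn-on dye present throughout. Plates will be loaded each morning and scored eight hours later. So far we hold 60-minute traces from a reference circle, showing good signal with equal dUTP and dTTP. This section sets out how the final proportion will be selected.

The natural first move would be to refine the 50–100% dUTP range with more one-hour runs. We will not rely on that, because the early leader is unlikely to be brightest at eight hours. High fractions hold their advantage for something like 100 minutes, while fractions below about 2% do better in extended reactions. Short runs could leave us at least 25-fold too high, however reproducible they were.

Outcome. The deciding measurement will be background-corrected fluorescence at eight hours. Our provisional choice is f = 1%, where f = dUTP/(dUTP + dTTP).

Conditions. The reference circle will be amplified at 37 °C with f set to 0, 0.5, 1, 2, 10, 50 and 100%. Every well will receive 1 mM combined dUTP and dTTP, 1 mM of each remaining nucleotide, 20 U/mL glycosylase and 50 µM dye.

Dye capacity. We will estimate available sites as f multiplied by the dUTP plus dTTP consumed. Complete consumption would give more sites than dye above f = 5%. This arithmetic will aid interpretation but will not serve as a measured cutoff.

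Analysis. We will collect readings every ten minutes for eight hours, subtract the matching dUTP-free reading, and order the conditions by their last value. Plots will show whether low fractions are still gaining after high fractions have flattened.

Confirmation. Should 0.5% rank first, we will also test 0.1 and 0.25%. The winner and its two neighbors will then be repeated in independent mixes, and we will report its advantage over our current 50% recipe.

Limits. The expected optimum and crossing time have little support across different systems. Quenching and duplex destabilization by closely spaced labels are plausible but unconfirmed causes. Any change of circle, amplification enzyme, dye or nucleotide concentration will trigger a new titration, and we will not transfer the chosen fraction to short reactions or those with limited synthesis.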